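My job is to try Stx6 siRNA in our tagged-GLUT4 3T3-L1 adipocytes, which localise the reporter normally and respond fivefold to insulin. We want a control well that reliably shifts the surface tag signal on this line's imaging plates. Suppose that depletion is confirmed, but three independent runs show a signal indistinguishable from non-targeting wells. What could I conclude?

This would be a negative read from a stand-in, and those can mislead when carried over to the thing they represent. A normal-looking GLUT4 reporter can, for unknown reasons, barely register knockdowns that affect endogenous GLUT4. To claim that Stx6 is dispensable, I would need parental cells, and to trust the line generally, a knockdown panel in both lines with a second endogenous cargo.

But I'm carrying nothing over. We want a well that moves this tag in this line. Whether or not endogenous GLUT4 would have responded, an siRNA that leaves the tag unchanged can't do that job. I would record that Stx6 knockdown is unsuitable as our plate control and try another candidate, without any parental comparison.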